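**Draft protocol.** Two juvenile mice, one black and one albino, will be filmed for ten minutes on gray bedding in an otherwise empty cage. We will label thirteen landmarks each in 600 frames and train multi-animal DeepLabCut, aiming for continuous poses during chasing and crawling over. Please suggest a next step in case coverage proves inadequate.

**Comments.** Crawling over merges two outlines into one. Wherever that happens, software that pieces individuals together from detected parts is prone to leave some out, probably through failures in assembly. Coverage would then be worst in the middle of an interaction, splitting one long bout into several short ones. Enlarging the training set offers little relief.

These two coats are unmistakable and both mice stay in shot, so single-animal mode, with each mouse given its own parts, can yield more correct contact points. Add this contingency:

1. Start a project with `multianimal=False`.
2. Define 26 parts, such as `black_nose` and `albino_nose`, with no links between mice.
3. Transfer the 600 annotated frames, making sure that contacts are well represented.
4. Hand-label fresh contact scenes, and count each model's misplaced points, wrong parts and wrong identities.
5. Adopt the model that correctly recovers the greater fraction of all hand-labeled points.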